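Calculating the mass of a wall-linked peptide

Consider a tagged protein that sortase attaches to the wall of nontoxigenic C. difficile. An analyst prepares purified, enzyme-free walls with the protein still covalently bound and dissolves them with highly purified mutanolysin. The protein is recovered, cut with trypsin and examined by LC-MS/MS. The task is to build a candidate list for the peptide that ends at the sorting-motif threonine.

Stems lacking L-Ala are a concern when intact cells, which carry their own hydrolases, are treated with a presumed amidase such as CD27L. This digest instead exposes enzyme-free walls to a well-characterized muramidase, which cuts the glycan and leaves stems on their sugars. The usual calculation therefore applies. Begin each stem at L-Ala, adding 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate and 57.0215 per Gly to the peptide. Then add the attached sugars, allowing for deacetylation, and confirm matches by fragmentation.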